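Pink Deinococcus colonies can grow from dried soil that has been heavily irradiated. Once the soil is wetted, a few survivors may multiply and be counted as the strain that the experimenter added, although the bag says "sterile".

Similarly, E. coli lacking an enzyme that supplies a surface sugar still leak potassium when given an antibacterial protein that needs that sugar, possibly because some remains. Deleting the enzyme that attaches it stops the leakage. In each case, a presumed blank still responds.

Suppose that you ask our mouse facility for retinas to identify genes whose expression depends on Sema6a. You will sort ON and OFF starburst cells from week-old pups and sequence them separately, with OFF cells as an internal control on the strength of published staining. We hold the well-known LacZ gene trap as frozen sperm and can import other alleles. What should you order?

Your mutant is the blank, and an incomplete blank conceals dependence on whatever remains. Like the supply mutation, a trap obstructs production but may leave a route open, here splicing around the cassette. Its remainder need not multiply as soil survivors do, since a little protein may simply suffice.

The Sema6a trap severely stunts ON arbors but apparently keeps enough function to spare OFF arbors, which also need the gene. Shared expression changes could therefore look ON-specific.

Order a germline deletion. We will cross males with an early-disrupting floxed allele to Sox2-Cre females, backcross for about five generations to remove Cre and standardize the background, and verify protein loss in homozygotes by western blot. Use wild-type littermates as controls for each cell type. Before calling OFF cells Sema6a-negative, check the antibody claim against single-cell sequencing at several developmental ages.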